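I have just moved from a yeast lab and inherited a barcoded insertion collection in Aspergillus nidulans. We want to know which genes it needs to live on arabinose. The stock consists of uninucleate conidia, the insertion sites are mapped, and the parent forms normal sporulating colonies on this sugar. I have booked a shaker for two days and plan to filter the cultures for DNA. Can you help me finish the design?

Replace the flasks with agar plates and extract DNA from newly formed conidia. Replicate fitness scores from submerged mycelium may correlate at only about 0.1, whereas about 0.6 is a reasonable planning figure for plates. A possible reason is that hyphae preserve chance head starts, while spores repackage nuclei into units you can mix.

1. Revive the collection on supplemented rich agar, collect fresh conidia, and freeze some as the reference.
2. Spread the rest on replicate minimal plates with 1% arabinose or 1% glucose.
3. When new conidia mature, harvest and mix them within each replicate, then sequence the barcodes.
4. Average log2(final relative abundance / reference relative abundance) within genes.
5. Require a score below −1.5 and a ratio of score to standard error below −3 against both the reference and glucose. Glucose screens out general sporulation defects.

Support for this design comes from a single other species, so start small. Check replicate correlations as well as known arabinose genes, which can look convincing even in a noisy screen. Confirm your final candidates individually.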